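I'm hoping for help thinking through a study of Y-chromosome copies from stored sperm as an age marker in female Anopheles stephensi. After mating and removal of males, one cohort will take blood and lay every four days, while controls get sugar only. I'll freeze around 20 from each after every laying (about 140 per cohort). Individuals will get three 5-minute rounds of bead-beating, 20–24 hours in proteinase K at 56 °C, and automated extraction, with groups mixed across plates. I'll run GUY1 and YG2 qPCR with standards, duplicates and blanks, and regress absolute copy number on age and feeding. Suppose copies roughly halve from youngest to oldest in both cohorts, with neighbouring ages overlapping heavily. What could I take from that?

What the qPCR responds to is amplifiable Y DNA reaching the well. Females have none of their own and cannot remate here, so it reflects what males transferred, whether or not the sperm are still alive. If that store never declined, I would expect a flat, noisy line unless something else changed with age.

Could DNA recovery be that something? The counts are unnormalized, and older or blood-fed females differ in cuticle, eggs and gut contents. But recovery would have to fall about twofold with age, and do so similarly in both cohorts. Repeated bead-beating and a day in proteinase K leave little room for such a difference in tissue breakdown, mixing groups across plates removes batch trends, and blood-derived inhibitors cannot explain the sugar-only decline. Variable recovery probably adds to the overlap, but I doubt it creates the slope. An autosomal target on the same extracts would be a cheap check for a gross trend, although dividing by it would introduce changes in the female's own DNA content.

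I also wonder whether early samples contain male DNA outside the sperm store, left over from mating. That would have to supply about half the initial signal. The mating plug is cleared within a day or two, before the first post-laying collection, so this seems unlikely.

If fertilizing eggs were the main cause of loss, I would expect the sugar-only females to stay level while the layers fell. Similar halving in both points instead to loss with time, although a modest cost of laying could be hidden in the scatter.

I would conclude that stored Y DNA declines with age, or strictly with time since mating, largely independently of feeding and laying. With only a twofold change and heavy overlap, it is a weak marker for an individual female and cannot resolve neighbouring four-day classes. It could distinguish the averages of young and old groups under these conditions.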